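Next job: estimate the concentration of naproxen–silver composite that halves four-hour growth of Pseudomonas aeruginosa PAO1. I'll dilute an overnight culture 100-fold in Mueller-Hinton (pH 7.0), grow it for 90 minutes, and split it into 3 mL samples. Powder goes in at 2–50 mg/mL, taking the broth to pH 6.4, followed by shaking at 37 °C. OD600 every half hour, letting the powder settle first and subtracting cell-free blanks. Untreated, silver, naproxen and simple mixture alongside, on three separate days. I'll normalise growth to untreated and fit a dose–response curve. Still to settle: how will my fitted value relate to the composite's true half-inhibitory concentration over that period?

The composite should act mainly by releasing silver ions, which damage membranes and bind protein thiols. OD600 follows the resulting change in biomass. Settling removes most of the powder from the light path, while bacteria stay suspended over that short interval, and cell-free blanks at each dose correct for remaining turbidity.

Could the fall from pH 7.0 to 6.4 suppress growth and make the material look more potent? To shift the midpoint appreciably, it would have to remove a sizeable share of four-hour growth by itself. PAO1 grows well at both values, and serious acid inhibition needs a pH roughly a unit or more lower. Any effect at 6.4 should be small beside a 50% reduction and ordinary variation between days, so it needs no correction.

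I'll take the blank-corrected rise in OD from zero to four hours, divide by that day's untreated rise, and fit against log concentration. The doses need to bracket 50% growth; otherwise I'll extend the range. Fitting each day separately gives three estimates for a geometric mean and confidence interval. The silver, naproxen and mixture curves will show whether the composite improves on its ingredients at equivalent amounts.

My fitted value should be a fair estimate of the true four-hour half-inhibitory concentration, within experimental error. I'll report it as mg of composite per mL of Mueller-Hinton broth at 37 °C.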